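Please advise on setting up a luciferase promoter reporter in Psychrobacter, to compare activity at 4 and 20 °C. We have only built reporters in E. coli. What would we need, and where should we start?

I would use NanoLuc on a mobilizable, low-copy vector and assay every sample at one temperature. Luciferase activity depends on temperature, so reading cultures at 4 and 20 °C would confound enzyme and promoter effects.

- Start by confirming that your strain maintains an empty vector at both temperatures, preferably a shuttle with a native Psychrobacter replicon, such as pPS-BR, with an RSF1010 derivative as an alternative. The usual broad-host-range choice, pBBR1, can fail to replicate in Psychrobacter. Results with it are mixed, so test it beside the shuttle if you want to use it. Mate overnight from E. coli WM3064 at about 20 °C with 0.3 mM diaminopimelate, then select without it, typically on 50 µg/mL kanamycin after checking sensitivity.
- Clone 300 to 500 bp of upstream sequence, with a terminator ahead of it. Use the same ribosome binding site throughout, since native leaders can add temperature-dependent regulation.
- Build promoterless and housekeeping promoter controls alongside it.
- Grow three biological replicates at each temperature, sampling at matched OD, around 0.3 to 0.5. Allow several days at 4 °C.
- Lyse promptly, equilibrate to room temperature, add furimazine substrate and read in white plates. Subtract background and normalize to total protein.

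NanoLuc is stable and accumulates more in slowly growing cells, so compare against the housekeeping control and confirm the main result by RT-qPCR. For live time courses, luxCDABE avoids adding substrate but is more sensitive to temperature and metabolism. If plasmids fail or copy number shifts with temperature, integrate the reporter into the chromosome.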